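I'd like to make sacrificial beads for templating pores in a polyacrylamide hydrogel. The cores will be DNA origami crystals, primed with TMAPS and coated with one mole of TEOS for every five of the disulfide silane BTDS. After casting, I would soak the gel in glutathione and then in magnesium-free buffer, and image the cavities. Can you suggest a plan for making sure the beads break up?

Drop the TEOS, keeping TMAPS and BTDS in a day-long crystal coating. Whether TEOS crowds out BTDS or adds permanent links, your blend yields crystal coatings that glutathione won't dissolve.

Since blends perform differently in different hands, compare both recipes before casting, at equal dose and time. Soak beads for three hours with or without fresh 10 mM glutathione, wash, leave three hours without magnesium, and image beside bare crystals. Look for collapse, even if silica debris remains. Cast with the BTDS-only beads once they collapse only after glutathione.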